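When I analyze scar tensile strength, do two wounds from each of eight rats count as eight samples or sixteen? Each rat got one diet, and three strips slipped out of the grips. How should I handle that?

They count as eight, because diet was assigned to the rat. With two equal diet groups, that means four per group. The second wound improves your estimate for each animal, but counting it independently would overstate your precision.

I'd handle the data this way:

1. Exclude the slipped strips from the failure strength analysis, since the scar never broke and the peak force is only a lower bound. Apply the same rule to every strip, ideally blind to diet.
2. Average the valid measurements to get one value per rat. A rat with one good wound stays in. If both slipped, that rat drops out and your total becomes seven.
3. Compare the rat values using Welch's t-test, assuming two diets. Plot every animal and give the difference with its 95% confidence interval, because a nonsignificant result with so few rats can't rule out a useful effect.
4. Check which groups the slips came from and the loads they reached. Stronger scars can be more likely to slip, so excluding them may pull a group's mean down. Rerun the analysis with the slip loads included as minimum values, and say so if the conclusion changes.

A mixed model with diet as a fixed effect and rat as a random effect is a good alternative if you need to adjust for wound position, though it will probably give much the same answer.

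If you tested one strip per wound and every rat still contributes, your methods could read: "The rat was the experimental unit (n = 8). Three of 16 strips were excluded for grip slippage, and the remaining values were averaged within each animal."

Don't substitute a second pull on a slipped strip, since the first may have damaged the scar. Next time, blot the ends dry and glue them between pieces of sandpaper with cyanoacrylate before clamping, keeping the scar itself moist with saline.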